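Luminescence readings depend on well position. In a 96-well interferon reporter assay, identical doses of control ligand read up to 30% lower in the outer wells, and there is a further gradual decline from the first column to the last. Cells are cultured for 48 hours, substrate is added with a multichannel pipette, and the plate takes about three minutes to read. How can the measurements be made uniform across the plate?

You probably have two problems: evaporation and temperature differences at the edges during culture, and signal decay during the read. I would use only the inner 60 wells and switch to a glow substrate.

1. Control evaporation. Fill the outer wells with 200 µL of sterile PBS, culture in 150 to 200 µL, and keep plates unstacked at the back of a well-humidified incubator. If you need all 96 wells, use plates with a fillable moat.

2. Seed evenly. Leave freshly seeded plates at room temperature for 30 to 60 minutes so cells settle before warming. Remix the reservoir often, since settling there can also create a column gradient.

3. Stabilize the signal. Choose a reagent for your luciferase with a half-life of an hour or more. For firefly glow assays, shake for two minutes and wait about ten before reading. With flash chemistry, use an injector with a fixed delay, or add and read one column at a time. If the signal is bright, cutting integration to 0.2 to 0.5 seconds also helps.

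4. Equalize temperature. Give the plate 20 to 30 minutes on the bench and bring the reagent fully to room temperature, because luciferase is temperature sensitive and the edges cool first.

To separate the causes quickly, dispense pooled positive lysate or supernatant across two fresh plates. Add substrate left to right in both, but read the second in reverse. If the gradient flips, it is read timing. If it stays, look at dispensing order and volume. Any pattern missing from both plates arose in the culture plate, from seeding, dosing, incubation or uneven cooling.

Then validate with a whole plate at a half-maximal ligand dose, aiming for a CV below about 10 to 15% with no positional trend. If some bias remains, scatter replicates across the plate and include a reference ligand well in every column so you can fit and correct the drift.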